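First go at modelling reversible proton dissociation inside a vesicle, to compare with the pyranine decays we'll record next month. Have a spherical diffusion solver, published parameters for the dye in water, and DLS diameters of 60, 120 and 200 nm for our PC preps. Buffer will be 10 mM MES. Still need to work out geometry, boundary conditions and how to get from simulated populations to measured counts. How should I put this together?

Start with one excited dye at the centre of a reflecting sphere, and solve the Debye-Smoluchowski equation with reversible recombination and a buffer sink. Expect little size dependence from confinement alone: a proton travels only about 17 nm in the dye's 5 ns lifetime, and MES intercepts some on the way.

1. Subtract a 4 nm bilayer to get inner radii of about 26, 56 and 96 nm. DLS favours large vesicles, so treat these as upper estimates.

2. Use a back-reaction boundary at contact, around 0.6 to 0.7 nm. Take the radius and both rate constants from the same paper, since they are correlated. For vesicles, let the dissociation rate float, starting near 5 per ns. Pyranine inside PC vesicles can dissociate at roughly half its rate in water, probably because it interacts with the membrane.

3. Screen the Coulomb attraction using your full ionic strength, including the dye. A logarithmic grid resolves the steep potential near contact.

4. Set the sink to the basic MES concentration (pKa about 6.1) times a rate constant of order 10^10 per molar per second. Working near pH 5.5 keeps the ground state dye protonated.

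5. Give the acid and base their own excited state lifetimes. With decay and buffer off, check that probability is conserved and that a very large sphere gives the t^(-3/2) acid tail.

6. Model the 440 and 510 nm signals as weighted sums of both populations to allow for spectral overlap. Convolve with the instrument response, bin, scale and add background. Record at magic angle and fit by Poisson likelihood.

Before next month, simulate all three sizes with Poisson noise at 0, 1 and 10 mM MES to see whether any difference is measurable. Plan on a free dye control in the same buffer to pin down the sink and measure any slowdown under your conditions. Gel filter the vesicles just before recording, since external dye makes the decay look like bulk water.

If the vesicles differ from that control, revisit the centred dye assumption first, since about three quarters of your smallest lumen lies within 10 nm of the wall. Brownian dynamics with random starting positions handles that geometry, while a second, slower dissociating population is the simpler choice for membrane-bound dye. Check for binding with anisotropy.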